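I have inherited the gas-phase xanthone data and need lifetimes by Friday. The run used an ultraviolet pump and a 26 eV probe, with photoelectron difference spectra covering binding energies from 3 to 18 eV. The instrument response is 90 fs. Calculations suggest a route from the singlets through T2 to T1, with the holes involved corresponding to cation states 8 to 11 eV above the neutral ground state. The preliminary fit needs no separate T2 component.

Before calling T2 short-lived, I should ask whether we could have seen it. Ionization tends to take the excited electron and preserve the hole. A triplet with a deep hole can therefore hold population unnoticed when its matching cation state lies beyond the probe's reach.

Our probe, however, is 26 eV. The electron energy is roughly E(probe) − [E(matching cation) − E(excited state)]. Even taking the highest cation state and ignoring the stored excitation energy leaves 15 eV, far more than a geometry change could remove. The recorded window also covers the expected bands. Every state is accessible, so I have no reason to request another probe or an absorption experiment on that account.

I will fit separate spectral regions with sequential kinetics convolved with the 90 fs response, and check that the singlet decay matches the T1 rise. I will also inspect the residuals for overlapping bands. If the simpler model holds, I will report its lifetimes and say that T2, if visited, probably empties too quickly to accumulate.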